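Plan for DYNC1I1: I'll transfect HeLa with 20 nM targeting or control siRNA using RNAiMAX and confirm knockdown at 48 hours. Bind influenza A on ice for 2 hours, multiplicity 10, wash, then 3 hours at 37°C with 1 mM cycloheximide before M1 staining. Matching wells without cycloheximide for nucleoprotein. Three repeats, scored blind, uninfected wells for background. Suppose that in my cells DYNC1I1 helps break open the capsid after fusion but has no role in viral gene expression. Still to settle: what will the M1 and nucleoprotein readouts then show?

Cycloheximide blocks new synthesis, so M1 staining follows incoming virus, turning from punctate to diffuse as capsids open. Strong nucleoprotein staining needs new synthesis, which requires uncoating first, so it will fall even though DYNC1I1 has no role in expression itself. General microtubule damage could also reduce infection, but depleting one dynein intermediate chain for 48 hours is unlikely to wreck the network, and any disturbance would push both readouts the same way as the assumed uncoating defect.

Compared with control siRNA, knockdown should give fewer cells with diffuse M1, more M1 retained in puncta, and fewer nucleoprotein-positive nuclei. Both reductions will probably be partial, since some DYNC1I1 will remain.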